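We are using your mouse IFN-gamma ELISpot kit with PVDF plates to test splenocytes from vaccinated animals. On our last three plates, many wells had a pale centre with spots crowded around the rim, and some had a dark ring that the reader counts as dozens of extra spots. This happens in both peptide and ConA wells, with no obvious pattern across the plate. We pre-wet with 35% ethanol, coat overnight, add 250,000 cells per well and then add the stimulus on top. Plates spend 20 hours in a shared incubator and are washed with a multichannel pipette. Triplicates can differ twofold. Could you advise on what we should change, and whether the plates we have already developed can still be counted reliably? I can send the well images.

The most likely cause is adding the stimulus on top of the cells, which pushes them towards the rim. Please add the stimulus first and then the cells gently, or premix them and dispense once. Leave the plates unstacked and undisturbed at the back of a quiet incubator, since vibration and knocks also move cells.

The dark ring may simply be those crowded cells, but it can also come from leakage or trapped reagent. Limit pre-wetting to 15 µl of 35% ethanol for no more than a minute, rinse immediately, and keep the membrane wet. Wash at least five times with 200 µl without touching the membrane. If your plate has a removable underdrain, take it off after development, rinse both sides and dry overnight in the dark.

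To confirm the cause, split one cell suspension between your current method and premixing on a single plate, including cell-free wells. Improvement with premixing points to loading, while rings without cells point to wetting or washing. If both methods still give crowding, try another incubator.

Existing wells with distinct spots can be recounted with the ring masked identically throughout, but masking also removes real spots, so treat the results as semi-quantitative. Exclude wells with merged rims and repeat key comparisons. Please do send the images, including negative controls, with the kit and plate lot numbers.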